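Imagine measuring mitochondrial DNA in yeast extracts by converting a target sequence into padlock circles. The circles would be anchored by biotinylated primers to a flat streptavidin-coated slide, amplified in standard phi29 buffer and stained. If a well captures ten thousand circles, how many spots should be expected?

Let C circles be captured, a fraction f be detected, and each detected product register k times. Then spots = C × f × k.

Standard buffer can produce faint, spread, multi-peaked products, lowering f and raising k, so ten thousand isn't assured. Amplification with 15% PEG 4000 can bring both near one, while compaction oligonucleotides can leave far fewer spots. This is established on one streptavidin slide product and may differ on yours.

Constant f and k preserve linearity, so dilution alone cannot expose them. Use PEG beside a no-PEG well, and calibrate against independently measured C.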